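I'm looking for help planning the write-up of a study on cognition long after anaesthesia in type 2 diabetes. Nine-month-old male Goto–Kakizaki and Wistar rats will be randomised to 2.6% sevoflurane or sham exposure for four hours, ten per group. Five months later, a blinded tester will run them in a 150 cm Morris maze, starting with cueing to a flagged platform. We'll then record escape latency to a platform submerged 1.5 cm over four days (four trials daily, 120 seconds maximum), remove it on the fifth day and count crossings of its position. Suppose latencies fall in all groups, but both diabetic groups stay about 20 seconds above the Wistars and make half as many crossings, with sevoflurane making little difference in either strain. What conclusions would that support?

The Morris maze measures spatial learning through the fall in escape latency, and memory for the location through searching once the platform is removed. Both require a rat to see, swim and want to escape, which matters in 14-month-old diabetic animals. Your flagged-platform trials test those abilities, so report them first. Comparable cued performance would make a sensory or motor explanation for a gap this large unlikely.

On that footing, all groups learned, but Goto–Kakizaki rats showed poorer spatial learning and poorer memory for the platform position than Wistars. The deficit appears in sham animals too, so it belongs to the diabetic strain and does not require anaesthesia.

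The randomised, blinded comparison also supports the conclusion that one four-hour exposure to 2.6% sevoflurane caused no detectable impairment five months later in either strain, and did not detectably worsen the diabetic deficit. Report the strain, exposure and interaction effects with confidence intervals, treating days as repeated measures, since ten rats per group leaves room for small effects.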